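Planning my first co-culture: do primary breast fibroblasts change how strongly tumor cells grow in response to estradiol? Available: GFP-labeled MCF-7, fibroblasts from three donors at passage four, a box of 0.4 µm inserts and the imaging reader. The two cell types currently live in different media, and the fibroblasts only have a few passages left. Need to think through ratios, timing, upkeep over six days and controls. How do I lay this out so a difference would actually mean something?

I'd use direct co-culture as the main experiment, counting GFP cells daily, and compare the estradiol response with and without each donor's fibroblasts. Save the inserts for asking whether any effect needs contact.

1. Freeze fibroblast vials now, and use all donors at matched passage.
2. Test one shared medium for six days on both cell types. Phenol red-free DMEM/F12 with 5% charcoal-stripped FBS is a good start. If fibroblasts struggle, use 10% throughout.
3. Deplete MCF-7 of hormone for three days. Seed fibroblasts in the shared medium in black, clear-bottom 96-well plates on day minus two, and add 2,000 MCF-7 per well on day minus one. Start at 1:1, adding 1:3 and 3:1 if cells allow, with tumor cell number fixed.
4. Give vehicle or 1 nM estradiol to MCF-7 alone and with each donor, in four to six wells each. Include fibroblast-only wells for background, 100 nM fulvestrant arms for receptor dependence, and MCF-7 with extra unlabeled MCF-7, if available, for crowding.
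5. Image on day zero, then refresh half the medium every two days with hormone at its final concentration. Half changes preserve secreted factors. Fill the edge wells with PBS, and stop before confluence.
6. Check GFP area against cell counts once, because fibroblasts can make MCF-7 pile up or spread. Integrated GFP intensity or endpoint flow counting is the fallback.
7. Calculate doublings from day zero, then compare estradiol-added doublings between monoculture and co-culture. Show vehicle growth too, since a raised baseline can shrink the fold response without reducing stimulated growth. Run it three times and plot each donor separately, as wells are only technical replicates.

Trust the comparison only if MCF-7 alone responds clearly. If it responds weakly, its own secreted factors may be blunting the response, so try 1,000 cells per well and complete daily medium changes. The benefit is uncertain in stripped serum and full changes also remove fibroblast signals, so test this on MCF-7 alone first and keep one schedule across the arms you compare. If fibroblasts raise vehicle growth and fulvestrant blocks it, try letrozole, because breast fibroblasts can make estrogen through aromatase. For the insert follow-up, put fibroblasts above and MCF-7 below, with empty inserts as controls.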